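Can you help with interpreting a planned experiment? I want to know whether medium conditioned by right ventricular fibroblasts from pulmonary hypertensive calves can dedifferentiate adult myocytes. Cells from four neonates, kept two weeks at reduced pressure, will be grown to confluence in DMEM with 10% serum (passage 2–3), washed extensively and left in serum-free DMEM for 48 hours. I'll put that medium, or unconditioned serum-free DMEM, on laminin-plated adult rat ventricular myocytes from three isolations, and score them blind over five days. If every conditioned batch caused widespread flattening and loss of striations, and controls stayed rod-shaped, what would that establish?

My two media differ in everything that 48 hours with fibroblasts adds or removes. Could leftover serum be responsible? Serum does promote spreading and loss of striations, but extensive washing should leave only traces, probably far too little for a widespread response in every batch. Nutrient depletion is also a weak explanation, since starved or injured myocytes tend to round up and die rather than flatten. Rod-shaped controls show that laminin and five days in culture are not sufficient.

Might fibroblasts from any calf heart do the same? They might, especially as growth on plastic activates them, and unconditioned DMEM cannot cancel that. It would undermine a claim that pulmonary hypertension creates the activity. But I am asking whether medium from these cells can dedifferentiate myocytes, and that would remain true even if healthy cells shared the ability.

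I would therefore take the result as establishing that medium conditioned by these fibroblasts is sufficient to cause morphological dedifferentiation of adult rat myocytes in culture, most likely through released factors and without cell contact. To go further and attribute the activity to pulmonary hypertension, I would need medium from age-matched normoxic calves' right ventricular fibroblasts, matched for passage and cell number.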